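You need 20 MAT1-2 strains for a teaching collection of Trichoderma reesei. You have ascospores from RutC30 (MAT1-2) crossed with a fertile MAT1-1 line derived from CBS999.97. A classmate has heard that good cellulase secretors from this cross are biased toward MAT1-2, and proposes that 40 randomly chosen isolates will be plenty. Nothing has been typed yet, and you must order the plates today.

Forty isolates would probably supply only about half the strains you need.

**Question 1. Why does random choice not ensure equal numbers?**

Only spores that germinate and survive purification can be counted. RutC30 carries mutations and chromosome rearrangements, so its surviving progeny need not segregate 1:1. Expect roughly a quarter to be MAT1-2 with this partner. The cause is unproven, and the fraction may not transfer to other parents.

**Question 2. Does the bias among good secretors help?**

It describes enrichment over a low baseline. A type can rise from a quarter of all progeny to a third of the best and remain a minority in both. Planning requires the fraction p among all viable, unselected progeny.

**Question 3. What should you order?**

Find the smallest n with np − 1.645√(np(1−p)) ≥ 20 − 0.5. At p = 0.25, this gives 108 isolates for about 95% assurance, compared with 80 on average. Divide by your establishment rate to get the germlings to pick. Type the first 50–100 against both testers, then recalculate using your own fraction's lower confidence limit.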